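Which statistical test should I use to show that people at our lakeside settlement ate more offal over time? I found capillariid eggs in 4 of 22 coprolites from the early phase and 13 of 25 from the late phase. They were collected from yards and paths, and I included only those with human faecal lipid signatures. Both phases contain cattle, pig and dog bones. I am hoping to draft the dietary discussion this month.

Fisher's exact test will do, once you know whose faeces are in the table. A human lipid signature can occur in a coprolite full of dog DNA. More droppings from scavenging dogs in the late yards could create your trend without anyone changing diet. Too little is known to apply a correction factor, so the specimens themselves need testing.

Submit about 0.25 g of interior from all 47, since egg-negative pieces set your denominators. Ask for a few million shotgun reads each, deduplicated, at least 24 bases long and assigned by lowest common ancestor against a broad database. Tabulate dog reads, human reads and the dog share of their sum. No accepted boundary exists, so interpret that share beside blanks, sediment and coprolites of secure origin. Verify short fragments and terminal C-to-T damage, and weigh dog meat or contamination as alternative sources.

Then rebuild the table from confirmed human specimens, reporting possibly canine and unresolved ones separately. Keep your microscope results, as shallow sequencing can miss worms. Even in people, capillariid eggs may reflect a meal without any infection.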